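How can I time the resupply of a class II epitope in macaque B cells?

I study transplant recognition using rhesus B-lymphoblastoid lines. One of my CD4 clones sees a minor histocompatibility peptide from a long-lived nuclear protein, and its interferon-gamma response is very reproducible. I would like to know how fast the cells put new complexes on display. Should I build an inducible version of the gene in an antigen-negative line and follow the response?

Best answer: Your existing line should serve you better. A newly induced stable protein must build up before it feeds class II efficiently, so you could record days of waiting that say little about ongoing resupply.

Clear the surface and watch it refill. Give PBS-washed cells 20 minutes on ice in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4). Although people associate acid stripping with class I, this long, cold exposure can abolish class II recognition too, and the cells go on to present again.

Neutralise in plenty of complete medium, wash well and return them to culture. Collect aliquots at once, then over hours and days. Freeze presentation with 10 minutes in 1% paraformaldehyde, followed by 10 minutes in 0.2 M glycine and washing. Under nonsaturating assay conditions, plot (stripped − background)/(unstripped − background), using antigen-negative cells for background.

The evidence comes from a few human epitopes, so pilot it in macaque cells. You need near-zero initial recognition, good survival, and restored stimulation when you add peptide.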